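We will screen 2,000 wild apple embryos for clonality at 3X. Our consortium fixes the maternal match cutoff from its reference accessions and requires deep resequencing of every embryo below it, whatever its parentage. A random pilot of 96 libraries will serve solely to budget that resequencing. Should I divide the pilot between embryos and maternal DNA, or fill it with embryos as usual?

A limit taken from reference material is being applied to unfamiliar material, where it may reject true cases that are merely atypical. Some apple genotypes, for no known reason, match their own DNA so poorly at low coverage that their clones look outcrossed, even at the references' ploidy and with their protocol. Interpreting a failure therefore takes shallow replicates of the mother.

For that to mislead you, though, you would have to read failure as evidence of a father. You are only counting how many embryos will need resequencing, and a wrongly flagged clone costs the same as a true hybrid. The effect may well be present, but a random pilot already includes it. Fill all 96 slots with embryos, apply the consortium's cutoff, and scale the failing fraction to 2,000, allowing for sampling error.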